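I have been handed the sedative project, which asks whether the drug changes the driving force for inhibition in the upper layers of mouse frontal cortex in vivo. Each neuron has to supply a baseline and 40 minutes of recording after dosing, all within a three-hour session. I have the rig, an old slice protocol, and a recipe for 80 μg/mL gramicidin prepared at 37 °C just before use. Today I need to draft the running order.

My biggest avoidable expense is sitting on bad seals. Slice timing allows 30–60 minutes, but this mixture should open a good patch in about 10, and anything still over 100 MΩ then reportedly stays useless. Those extra 20–50 minutes could swallow my dosing window.

I'll time each gigaseal and track series resistance. A plateau under 100 MΩ starts the baseline, while a higher reading at minute 10 means a new pipette.

That limit is only experience, so I'll plot all my early attempts. If most stall, I'll remix before considering more patience.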